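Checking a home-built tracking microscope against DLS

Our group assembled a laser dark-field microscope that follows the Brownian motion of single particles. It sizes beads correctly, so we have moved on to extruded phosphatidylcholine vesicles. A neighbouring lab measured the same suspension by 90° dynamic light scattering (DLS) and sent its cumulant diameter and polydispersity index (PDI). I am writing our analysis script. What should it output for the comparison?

Best answer: Have it recover the number distribution by iterative maximum likelihood, giving probabilities pᵢ for diameters dᵢ. Output m = Σpᵢdᵢ to set beside the cumulant diameter, and RV = Σpᵢ(dᵢ − m)²/m² to set beside PDI.

Leave out any thin-shell intensity reweighting stage. It tends to put RV roughly 40% below PDI while hardly helping the means, so your microscope would make mixed sizes look uniform. Evidence across instruments is thin, so confirm the behaviour on yours by comparing both versions with DLS for several preparations.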